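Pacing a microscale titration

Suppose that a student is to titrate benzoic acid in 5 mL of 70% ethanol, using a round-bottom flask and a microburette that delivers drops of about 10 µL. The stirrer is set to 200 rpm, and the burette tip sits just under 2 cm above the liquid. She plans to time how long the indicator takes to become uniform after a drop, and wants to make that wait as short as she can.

The streaks she will see are titrant that has entered the flask but has not yet spread through it. Their lifetime depends jointly on stirring speed and the distance the drop falls, so adjusting either alone can give the wrong impression.

At 200 rpm, a fall of 1.75 cm, close to hers, makes mixing take almost twice as long as surface addition, and even 3.5 cm brings no improvement over the surface. She might conclude that a raised tip is useless. Between 400 and 800 rpm, however, the shorter fall mixes two to three times faster than surface addition, and the longer fall about five to eight times faster. The latter equals or surpasses the benefit of doubling the speed.

She should therefore increase the speed first, to 400 rpm. With the burette clamped, she then times four drops delivered at the surface and four from 3.5 cm above it, starting from identical solutions. If the saving is no greater than the variation between repeats, she repeats the comparison at 800 rpm. She then titrates at the quickest combination and records both settings.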